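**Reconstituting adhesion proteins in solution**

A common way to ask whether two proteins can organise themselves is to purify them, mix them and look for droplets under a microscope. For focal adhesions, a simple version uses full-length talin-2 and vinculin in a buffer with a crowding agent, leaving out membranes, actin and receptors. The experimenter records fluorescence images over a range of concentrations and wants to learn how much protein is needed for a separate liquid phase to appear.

Success depends chiefly on the vinculin construct. With nothing else present to open talin, vinculin must be open enough to engage it and build a network. Two contacts fasten vinculin's head to its tail, and either can prevent condensation. The customary activating mutant, N773A/E775A, weakens only one, so activity in a binding assay does not guarantee droplets. The isolated D1 domain also fails, probably because it binds talin dimers without connecting them.

Use full-length human vinculin that combines N773A/E775A in the head with K944Q/R945Q/K1061Q in the tail. Premix it with talin-2 that retains its dimerisation domain, then dilute into pH 7.5 buffer with 50 mM KCl and 0.25% methylcellulose, allowing for salt in the stocks. Begin with an equimolar series from 1 to 6 µM and measure total droplet volume after an hour at room temperature. Adding A50I, which blocks talin binding, should abolish droplets.

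This requirement was established in low-salt, crowded buffer. Under other conditions, test it by running the double and fivefold mutants together.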